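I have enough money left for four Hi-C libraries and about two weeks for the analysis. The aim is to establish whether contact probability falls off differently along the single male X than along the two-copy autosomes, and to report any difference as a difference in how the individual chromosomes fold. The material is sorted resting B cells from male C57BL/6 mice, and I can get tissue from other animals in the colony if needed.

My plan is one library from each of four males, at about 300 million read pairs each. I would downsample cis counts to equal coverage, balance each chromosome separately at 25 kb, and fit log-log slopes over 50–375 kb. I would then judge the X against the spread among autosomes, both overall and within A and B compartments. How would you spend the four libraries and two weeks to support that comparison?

In an inbred mouse, contacts between two homologues are scored as cis, so your autosomal curves contain something the male X cannot. That could flatten them without any difference in folding, but your window is short enough to escape it. If a fifth of a locus's contacts are trans, spread over roughly 5,000 Mb, the matching 650 kb on its homologue, counting both sides, receives a few in every hundred thousand. True cis contacts at 50 to 375 kb should make up a tenth or more. Even tenfold enrichment between homologues would leave contamination around a percent or less at the far end, shifting the slope by only a few thousandths. Mouse B cells are not expected to pair homologues extensively, so I see no reason to spend libraries on phased hybrids.

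Sister chromatids are no concern either, because resting cells have not replicated. Females would add an inactive X with its own unusual folding, making the comparison harder to read.

Depth is comfortable. The X is about 3% of the DNA in a male cell, giving around nine million raw pairs per library and probably several hundred thousand to a million usable contacts in your window. Even after splitting by compartment, counting error on the slope should be below 0.01. Halving copy number lowers the curve without changing its slope, and your downsampling and separate balancing deal with the unequal coverage.

The variation most likely to matter is among the chromosomes themselves. Gene density, activity and domain size could plausibly move slopes by several hundredths or more, and the X is relatively gene-poor. Judging it against nineteen autosomes, overall and within A and B, addresses that directly. A difference would show that the X folds differently on average, though it would not show that being single is the cause.

I would go ahead with four males, one library each, exactly as planned. Use the first week for mapping, balancing and compartment calls, and the second for fitting slopes and comparing the X with the autosomes within each mouse. If it falls outside their spread in the same direction in all four, I would be confident reporting a difference in folding at that scale.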